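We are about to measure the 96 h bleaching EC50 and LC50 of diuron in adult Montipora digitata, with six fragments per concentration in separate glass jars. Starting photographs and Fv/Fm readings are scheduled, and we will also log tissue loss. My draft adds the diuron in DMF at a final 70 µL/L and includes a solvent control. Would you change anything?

Yes, drop the DMF. Even under the usual 100 µL/L limit, it can make this coral eject its digestive mesenterial filaments, while your endpoints can look clean at about fifteen times that limit. Instead, stir excess diuron in seawater, in glass, for at least 48 h at test temperature, settle it for at least an hour, and dilute the particle-free central 80%. If DMF is indispensable, aim for about 6 µL/L or less. No dose is proven safe, so score filament ejection in solvent and seawater controls, treating any excess with solvent as possible confounding.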